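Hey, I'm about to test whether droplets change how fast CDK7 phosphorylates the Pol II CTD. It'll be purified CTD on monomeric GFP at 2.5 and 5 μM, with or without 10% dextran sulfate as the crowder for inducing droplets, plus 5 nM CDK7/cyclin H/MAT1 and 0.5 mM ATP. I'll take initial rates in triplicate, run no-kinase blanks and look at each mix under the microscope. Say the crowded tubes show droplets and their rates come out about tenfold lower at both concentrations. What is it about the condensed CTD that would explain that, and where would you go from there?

Let's start by writing down what differs between our tubes. One set has droplets, but it also has 100 g/L of dextran sulfate, which is a dense, heparin-like polyanion. At roughly two sulfates per sugar, we've added around half a molar of fixed negative charge, plus its counterions, to a reaction containing 5 nM kinase.

What will that do? Sulfated polysaccharides bind basic protein surfaces, and CDK7/cyclin H/MAT1 offers such patches, so the polymer can sequester the enzyme or obstruct substrate binding. It also binds magnesium, which we presumably have at only millimolar levels and need for MgATP, and it raises the sodium concentration substantially. Could that cost us tenfold? At this excess it easily could, with no droplets involved. Our no-kinase blanks won't detect inhibition, and the microscope only tells us that droplets exist.

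We could imagine condensed CTD being inaccessible, or the kinase being excluded from droplets. But for simple sequestration to give tenfold, we'd need roughly 90% or more of the substrate locked away, and we haven't measured that. Getting the same drop at 2.5 and 5 μM fits a general inhibitor perfectly well.

So we can't credit this result to any property of condensed CTD. The likeliest explanation is that dextran sulfate inhibits the reaction directly. Before running the series, let's assay a short CTD peptide that stays soluble, with and without the polymer. If that slows too, we have inhibition without condensation. Then we switch to neutral dextran, Ficoll or PEG, confirm that droplets form, and repeat the peptide control at matched salt and magnesium. Finally, we compare CTD below and above its droplet threshold at fixed crowder, allowing for ordinary substrate dependence, and measure how CTD and kinase partition. We should take early time points, since phosphorylation can itself dissolve the droplets.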